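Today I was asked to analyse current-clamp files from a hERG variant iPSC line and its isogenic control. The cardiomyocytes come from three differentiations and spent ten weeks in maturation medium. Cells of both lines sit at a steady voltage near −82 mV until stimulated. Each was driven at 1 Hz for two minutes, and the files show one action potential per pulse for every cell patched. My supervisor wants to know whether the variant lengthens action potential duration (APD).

Is the paced comparison enough? It can fall short in cells that fire by themselves. There, two lines may drift to different voltages late in diastole, and a stimulus that arrives first can hide an APD difference. In that setting I would analyse spontaneous beats as an endpoint too.

These cells, however, rest at the same stable voltage until they receive a pulse. There is no drift for the stimulus to interrupt and no spontaneous beat to measure. Every cell also followed 1 Hz, so none was excluded for having a long action potential.

I'll do the standard analysis, with APD90 at 1 Hz as the single primary endpoint. For each cell, I'll confirm that APD has settled and average at least ten consecutive beats near the end of the train. APD20, APD50, amplitude, resting potential and upstroke velocity will go in the descriptive table. Then I'll compare genotypes, accounting for differentiation batch, and give my supervisor the difference with its confidence interval. The existing recordings suit the question.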